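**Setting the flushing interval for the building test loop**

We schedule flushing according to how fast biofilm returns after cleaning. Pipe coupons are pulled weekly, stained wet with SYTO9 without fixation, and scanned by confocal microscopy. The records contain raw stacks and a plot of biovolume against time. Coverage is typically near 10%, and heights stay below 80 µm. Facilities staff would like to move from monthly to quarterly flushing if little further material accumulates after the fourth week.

1. **Do not extend the interval on level biovolume alone.** Even light regrowth can contain clusters that take up stain only around their edges. Attached cells may then increase severalfold without moving the plot, and flushing would come too late. Matching replicates cannot rule this out.

2. **Review each week's largest clusters in XZ and YZ.** Look for a bright rind around a dark middle, which an overhead projection conceals.

3. **Tune the stain before the next cycle.** Using the oldest coupons, increase dose or contact time until the middles stop getting brighter. Include sterile coupons to reveal background. This may not cure the problem, as poor penetration is only the likely explanation, and light loss or real holes are also possible.

4. **Split all coupons over one full proposed interval.** One piece goes to the microscope. Sonicate its partner for about three minutes in filtered, dechlorinated water, then scrape and rinse it into the same liquid. The decision needs a measurement that includes cluster interiors.

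5. **Assay the pooled liquid.** Use flow cytometry with SYBR Green I for total cells, adding propidium iodide for intact cells. Deduct ATP passing a 0.1 µm filter from total ATP to obtain the intracellular share. Express everything as concentration × pooled volume ÷ sampled area so that weeks are comparable. Keep handling constant, since poor dispersal, sonication damage, and extracellular DNA affect counts.

6. **Log two image values when clusters are hollow.** Foreground voxels × voxel volume ÷ imaged area gives a minimum. Repeating the calculation with outlines filled in every slice gives a second estimate, which may include true voids and needs checking against counts.

7. **Choose the interval from the verified curve.** If counts and ATP climb while hollow clusters give flat biovolume, schedule flushing before counts or ATP reach the site's action level. If all three level off at acceptable values, the regrowth data support a longer interval.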